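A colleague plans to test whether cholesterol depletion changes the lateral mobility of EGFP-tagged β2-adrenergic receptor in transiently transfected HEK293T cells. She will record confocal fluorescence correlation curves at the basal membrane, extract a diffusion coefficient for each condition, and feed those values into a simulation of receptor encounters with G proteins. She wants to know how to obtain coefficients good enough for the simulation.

Most people would fit membrane diffusion and assign the decay near 1 ms to blinking. That decay is intracellular diffusion, even without detectable free EGFP, so her coefficients would come from the wrong model. She should fit the sum of slow 2D and fast 3D diffusion, multiplied by a microsecond photophysics term. On a few cells, she should confirm that doubling the pinhole at fixed power lengthens the fast time and that focusing toward the cytoplasm raises its share. Then she should give the simulation the slow component's coefficient.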